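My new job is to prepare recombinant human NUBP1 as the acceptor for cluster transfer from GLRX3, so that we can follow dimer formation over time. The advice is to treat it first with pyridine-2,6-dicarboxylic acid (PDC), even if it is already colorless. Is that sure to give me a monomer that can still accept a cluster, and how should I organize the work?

Yes. PDC treatment turns the as-purified NUBP1 dimer into monomer, and cluster delivered by GLRX3 dimerizes that monomer. Skipping it is the real risk, because colorless protein can be entirely dimeric before any donor is added, leaving me no change in size to follow. Purifying without oxygen or adding 5 mM DTT will not prevent that.

1. I will incubate the protein overnight at room temperature in 100 mM PDC and 25 mM MOPS, pH 7.0. A second aliquot gets salt instead, at the same ionic strength.
2. I will run both against untreated stock by gel filtration in 5 mM DTT, loading equal concentrations. Monomer only after PDC gives me a working apo acceptor, although calling it metal-free would take a metal analysis. Any other pattern sends me to check folding, free thiols and residual metal.
3. I will prepare the mutant with both C-terminal cysteines replaced by alanine and verify its fold. It stays monomeric even with an N-terminal cluster, so it separates cluster uptake from dimerization.
4. I will remove the PDC and test portions of treated protein and mutant by chemical reconstitution. That means an anaerobic night at room temperature in 50 mM Tris, 100 mM NaCl and 5 mM DTT, pH 8.0, with up to a 12-fold excess of FeCl3 and Na2S. One tube gets no sulfide. Should iron alone restore dimer, I will retest with GLRX3.
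5. I will desalt and measure size, iron and sulfide straight away, since the bridging cluster is lost over hours even anaerobically. I expect just over half of the wild type to dimerize. Most such dimers apparently retain only N-terminal clusters, so color will not be my measure of bridge filling.

Once chelation and mutation both give monomer and add-back passes its controls, I will start the GLRX3 time courses with the treated, PDC-free protein.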